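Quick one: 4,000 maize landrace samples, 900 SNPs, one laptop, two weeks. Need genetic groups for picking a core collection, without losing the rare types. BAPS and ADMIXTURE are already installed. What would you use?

I'd use ADMIXTURE for the groups, then Core Hunter, a free R package, to pick the core. Maize landraces are heavily admixed, so ancestry proportions suit them better than hard clusters, and your laptop should finish within a day or two.

- Filter in PLINK, dropping samples and SNPs with over 10 to 20% missing calls. Prune linked SNPs at an r² of about 0.2 for clustering, but retain all good markers, including rare alleles, for core selection.
- Run K from 2 to 15 with cross-validation and five different seeds each. Choose a K where the error levels off and runs agree, then check it against PCA, altitude and race.
- Assign samples with at least 60 to 70% ancestry to a group, keeping the rest eligible as admixed.
- Reserve places for rare allele carriers, unusual races and PCA outliers, since ADMIXTURE tends to absorb tiny groups. Check their call rates first, because poor DNA also looks unusual.
- Fill the core to about 400, optimising allele coverage and distance to the nearest entry, and confirm that every group is represented.

BAPS is worth running to flag small, distinct groups, but its upper bound on K may need to be in the hundreds, since a coarse start can miss them. Time one run, then raise the bound until the log marginal likelihood levels off at or above that from clustering the same samples grouped by collection area.

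If your samples are pooled plants, skip both clustering programs and use Ward clustering on allele frequency distances. Check seed availability before finalising the list.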